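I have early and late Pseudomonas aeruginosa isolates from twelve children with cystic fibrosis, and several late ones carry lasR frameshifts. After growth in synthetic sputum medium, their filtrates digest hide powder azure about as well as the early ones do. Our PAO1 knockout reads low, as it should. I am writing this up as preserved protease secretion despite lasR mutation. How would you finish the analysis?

Hold that conclusion until you have tested casein and elastin. Hide powder can conceal protease loss in patient strains even while detecting it in PAO1.

Match the filtrates for harvest density, then measure milk agar clearing and Elastin-Congo Red digestion against wild-type dilutions. Using coded samples, set cutoffs between proficient and deficient controls. Include clinical parent and mutant pairs to check performance, since the supporting evidence is slim. If both activities are low, report reduced secretion regardless of your hide readings. Repeat mixed results, and write "preserved" only where both activities survive.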